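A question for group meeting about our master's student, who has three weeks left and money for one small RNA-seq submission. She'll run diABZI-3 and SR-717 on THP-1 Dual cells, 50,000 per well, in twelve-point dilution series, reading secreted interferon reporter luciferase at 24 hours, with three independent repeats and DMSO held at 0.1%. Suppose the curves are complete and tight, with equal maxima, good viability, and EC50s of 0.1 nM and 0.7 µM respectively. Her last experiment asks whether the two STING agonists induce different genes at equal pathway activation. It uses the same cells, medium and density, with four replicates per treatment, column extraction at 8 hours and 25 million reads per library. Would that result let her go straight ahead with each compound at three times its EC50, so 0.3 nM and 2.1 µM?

The result would have to show that those doses give equal activation in the cells she extracts. Equal maxima argue against one compound being a partial agonist, at least for this reporter, and good viability and constant DMSO leave little room for toxicity or solvent effects. Three times the EC50 gives 75% of maximum with a Hill slope of one and 90% with a slope of two, so unequal slopes would matter, but she can read matched doses directly from her complete curves.

At 0.3 nM, I would also wonder about losing diABZI-3 to cells or plastic. However, the cells, medium and density are unchanged, so much of any loss is already built into the EC50. That alone wouldn't hold her back.

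What does change is time. Secreted luciferase at 24 hours reflects accumulated output, whereas RNA at 8 hours is an early snapshot. These are chemically different compounds used at concentrations 7,000-fold apart, and they need not reach STING at the same rate. A subnanomolar, tightly binding compound could load into cells over many hours, while a micromolar one could equilibrate quickly. They could then produce equal luciferase by the next day despite quite different activation at 8 hours. I can't say that happens here, but tight endpoint curves cannot exclude it. If it did, differences in response strength or stage would look like compound-specific genes, and four replicates would only make them more convincing. With one submission, that risk justifies a few days of her three weeks.

So I wouldn't send those two doses straight to sequencing. She should run the 8-hour experiment in its final format, with four replicates, vehicle and a short threefold series around each proposed dose, extending further upward for diABZI-3. She can then use a little of each RNA for qPCR of a few pathway targets chosen in advance, such as IFNB1, IFIT1 and CXCL10, and submit the remaining RNA from vehicle and the pair of doses that match best below saturation. I'm confident that is worth the delay, even though the original pair may turn out to match.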